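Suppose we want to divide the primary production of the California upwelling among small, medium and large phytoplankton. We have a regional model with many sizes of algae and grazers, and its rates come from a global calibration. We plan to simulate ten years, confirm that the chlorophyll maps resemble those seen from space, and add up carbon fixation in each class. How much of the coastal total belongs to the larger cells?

Compare each group's coastal biomass with field samples before adding anything up. In a size-structured model of this current, giving all grazers the same low-prey refuge leaves diatoms last, even when chlorophyll looks convincing. Raising a common feeding threshold leaves them last too. They dominate the coast when each grazer responds only to prey above its own threshold, 0.012·V^0.27 mmol C/m³, with V its volume in µm³. The price is few large zooplankton. So if our diatoms are lacking, we rerun with that one change, and partition production once groups, chlorophyll and grazers are acceptable.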